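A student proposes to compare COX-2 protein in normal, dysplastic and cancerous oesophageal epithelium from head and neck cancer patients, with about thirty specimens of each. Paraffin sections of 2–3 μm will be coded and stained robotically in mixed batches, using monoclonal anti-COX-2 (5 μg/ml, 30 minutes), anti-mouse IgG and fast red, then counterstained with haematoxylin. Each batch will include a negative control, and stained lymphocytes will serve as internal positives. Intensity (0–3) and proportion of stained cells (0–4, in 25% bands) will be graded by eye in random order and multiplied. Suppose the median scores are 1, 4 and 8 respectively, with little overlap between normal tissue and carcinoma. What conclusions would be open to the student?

The student could conclude that COX-2 immunostaining rises from normal through dysplastic to cancerous oesophageal epithelium in these patients, with clearly greater expression in carcinoma than in normal tissue. The intermediate median suggests that upregulation begins before invasion, and rank-based tests can assess each step, allowing for any specimens from the same patient.

Grading by eye is subjective, and coding cannot hide the tissue's morphology. However, readers usually disagree by about one intensity grade or one proportion band. A score of 1 means weak staining in at most a quarter of cells, whereas 8 means moderate staining in over three quarters. Reader variation could shift individual scores, but it would not plausibly create that gap with little overlap across about thirty specimens per group. Random reading order, mixed robotic batches and staining controls also guard against systematic drift.

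The scores are ordinal, so they do not mean eight times as much protein, and the association does not establish that COX-2 drives progression. The stepwise increase itself is a sound finding.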